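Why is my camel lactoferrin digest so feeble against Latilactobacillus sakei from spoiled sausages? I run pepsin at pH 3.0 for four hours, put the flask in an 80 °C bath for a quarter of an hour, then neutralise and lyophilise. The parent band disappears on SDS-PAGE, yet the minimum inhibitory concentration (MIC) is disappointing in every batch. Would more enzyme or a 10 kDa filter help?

Skip the 80 °C bath and inactivate the pepsin by raising the pH. Add 1 M NaOH dropwise with mixing until it stays at 8.0, then lyophilise and assay the entire digest. Heated material can need on the order of twenty times the dose to inhibit growth.

You may have read that lactoferricin tolerates heating. It does, but your flask holds many other fragments, and those may supply most of the activity. More enzyme would leave any heat damage in place, and ultrafiltered fractions can be much weaker than the complete mixture.

The size of this penalty is poorly established and may differ for your protein and isolate. To measure it, stop half a batch each way, bring both to identical pH and salt, and read them at the same endpoint. Suspect real damage if heating raises the MIC by two or more doubling dilutions in independently prepared batches. Include an enzyme blank with matching salt, plus undigested lactoferrin, which may beat either digest. If the sausages will be cooked after dosing, test that too.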